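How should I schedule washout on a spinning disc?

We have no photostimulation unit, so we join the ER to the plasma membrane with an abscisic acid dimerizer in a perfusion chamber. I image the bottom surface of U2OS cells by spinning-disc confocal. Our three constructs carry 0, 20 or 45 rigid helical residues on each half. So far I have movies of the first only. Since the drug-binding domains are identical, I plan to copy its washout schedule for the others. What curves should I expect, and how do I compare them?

**Best answer**

Book extra time for the longer constructs. Expect them to form contacts sooner, build larger patches, release more slowly and settle further above baseline, even after scaling each curve to its peak. Sharing a dimerizer does not make recovery identical, because spacer length also affects how long a whole contact persists. The argument that short arms concentrate the partners and hold longer gives the reverse of the real order.

Even without a spacer, allow for a washout half-time of roughly an hour. The extra delay is something you must measure.

1. Estimate each gap as the dimerizer's span plus 0.15 nm per helical residue, counting both halves. Your spacers add about 6 and 13.5 nm.
2. Use one drug dose and perfusion rate, and choose cells with similar expression. More protein enlarges contacts just as a longer spacer does, while a stronger stimulus mainly adds contacts.
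3. Apply a top-hat filter and Otsu threshold to the plasma membrane partner's channel, since ER structures can pass for puncta. Exclude intracellular spots present before dosing. Record area fraction A, mean size and density.
4. Fit drug addition with A(t) = A₀ + ΔA(1 − exp(−k_on·t)), where A₀ is baseline and ΔA is the rise.
5. Fit washout with A(t) = P + (A_peak − P)exp(−k_off·t), leaving the plateau P free. Report both half-times as ln2/k and the residual fraction as (P − A₀)/(A_peak − A₀).
6. Keep filming in drug-free medium to see whether the plateau holds, and confirm baseline before dosing again.

If you need the fullest reversal, use the shortest construct, but check that your proteins of interest can enter its narrow gap. The trend rests on only a few rigid lengths in cultured mammalian cells, and contacts remaining when your movie ends are not necessarily permanent.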